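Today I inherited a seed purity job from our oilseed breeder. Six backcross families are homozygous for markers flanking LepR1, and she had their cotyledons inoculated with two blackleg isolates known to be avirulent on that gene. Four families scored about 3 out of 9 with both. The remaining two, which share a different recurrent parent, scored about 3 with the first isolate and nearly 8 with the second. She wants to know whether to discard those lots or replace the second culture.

Both odd families have the same parent, so I should examine their background before throwing anything away. Some backgrounds express LepR1 so weakly that an avirulent isolate produces nearly susceptible lesions. This can affect one isolate and spare another. A score of 8 therefore proves neither bad seed nor a changed culture, and the first isolate's low score does not show that expression is sound.

I will inoculate the two families, their recurrent parent, verified Topas-LepR1 and plain Topas together. Alongside our two cultures I want further avirulent references and a virulent one, with about 32 lesions on eight seedlings per pairing, read after 10 and 14 days. Both parents should finish above about 8.

If Topas-LepR1 clearly restricts the second culture, that culture is still avirulent. If the families resist other avirulent references while their parent succumbs, weak expression becomes the likely explanation, especially if contained lesions later collapse. The effect is known from few backgrounds, so ours needs this direct check. Meanwhile, I will hold both lots as unresolved.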